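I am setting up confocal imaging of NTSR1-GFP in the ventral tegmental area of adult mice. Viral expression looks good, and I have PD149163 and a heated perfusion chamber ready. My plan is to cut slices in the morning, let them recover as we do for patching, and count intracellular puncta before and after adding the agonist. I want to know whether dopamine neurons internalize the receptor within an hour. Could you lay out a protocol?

The most important change is to keep the slices in 1 μM SR48692, a reversible NTSR1 antagonist, until you image them. Cutting probably releases endogenous neurotensin. After your usual recovery, even healthy neurons may already have extra puncta and fewer surface receptors, which shrinks the response you can see. Some antagonist may carry over, but 10 μM PD149163 still produces clear internalization.

1. Cut 250 μm slices at 4 °C in carbogenated solution containing (mM) 87 NaCl, 75 sucrose, 25 NaHCO₃, 25 glucose, 2.5 KCl, 1.25 NaH₂PO₄, 0.5 CaCl₂ and 7 MgCl₂.
2. Recover them in that solution for 30 minutes at 33 °C, then hold at room temperature. Have SR48692 present throughout holding. Including it during the warm period is sensible, though the best timing is unknown.
3. Move one slice into drug-free, carbogenated ACSF at 31–34 °C, containing (mM) 125 NaCl, 25 NaHCO₃, 25 glucose, 2.5 KCl, 1.25 NaH₂PO₄, 2 CaCl₂ and 1 MgCl₂.
4. Take a baseline stack, add 10 μM PD149163, and image every 15 minutes for an hour.
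5. Count vesicle-sized puncta relative to that slice's baseline, which will not be zero.
6. Run untreated slices and slices that never leave antagonist. Their counts should stay level or dip, with stimulated slices pulling away by 15–30 minutes.
7. Between experiments, rinse parts that touched antagonist with 70% ethanol and then water. Replace parts that touched agonist.

The benefit has only been judged qualitatively, and peptide release is an inference, so include some normally recovered slices in your pilot and compare their baselines and responses. If protected cells have bright membranes but respond sluggishly, wash longer. Be wary of extending this to potency, onset kinetics or low doses, where leftover antagonist could matter.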